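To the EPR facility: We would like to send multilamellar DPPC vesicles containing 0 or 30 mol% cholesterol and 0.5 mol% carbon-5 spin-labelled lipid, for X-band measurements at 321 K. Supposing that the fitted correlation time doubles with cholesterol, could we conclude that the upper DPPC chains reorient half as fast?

Reply: That would transfer a change in a tracer to the material around it. An additive can affect the two differently, so even a ratio may not carry over. Your spectra time the nitroxide, and you could attribute to DPPC a slowdown that it never undergoes.

In simulations of fluid DPPC, cholesterol slows this label roughly twofold, while the unlabelled segment becomes much more ordered with almost the same effective correlation time. It also fails to speed up as a cone model with fixed diffusion predicts. The reason is unsettled and other groups' findings vary, so please check your own case.

Report the doubling as the probe's. Then simulate both compositions, following the cross product of the N–C bonds for the label and of the carbon-5 C–H bonds for the host. Fit order and time separately for each, and validate the host times against NMR relaxation.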